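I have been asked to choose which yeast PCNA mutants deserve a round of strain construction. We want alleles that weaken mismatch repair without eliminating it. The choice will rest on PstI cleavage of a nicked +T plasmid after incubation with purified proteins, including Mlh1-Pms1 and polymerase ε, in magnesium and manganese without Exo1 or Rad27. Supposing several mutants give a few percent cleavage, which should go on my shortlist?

My shortlist depends on telling a little repair from none, and raw cleavage cannot do that here. PstI nicks the insertion-free strand of unrepaired +T DNA, which can then break if the other strand is nicked nearby. Since Mlh1-Pms1 is the likely source of such nicks, a PCNA mutant that supports incision but no repair could look like just the allele we want.

I will ask for the screen to use a CC mispair, which is less prone to this. Each mutant also needs its own partner reaction with only polymerase left out, because the mutants may support different amounts of nicking. One shared tube without PCNA would shut nicking down and hide the background.

For both tubes I will digest 100 ng with the linearizing enzyme and 2 units of PstI for one hour at 37 °C, then express fragments as a percentage of fragments plus full-length linear DNA. I will shortlist mutants whose complete reactions reproducibly beat their own controls, but by less than wild type does.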